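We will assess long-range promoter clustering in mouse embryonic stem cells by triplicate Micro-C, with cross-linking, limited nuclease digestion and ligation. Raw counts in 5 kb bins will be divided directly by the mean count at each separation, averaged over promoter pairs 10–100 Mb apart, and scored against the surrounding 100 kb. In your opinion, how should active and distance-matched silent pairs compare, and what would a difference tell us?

Active pairs will probably show a central enrichment while silent pairs show much less, and the obvious reading is that active promoters cluster over tens of megabases.

The difficulty is that the counts are raw. Active promoters are accessible to nuclease, so under limited digestion they can yield ligatable ends at a different rate from their flanks. The count for any two bins scales roughly with the product of their recovery efficiencies. Dividing by the mean at each separation removes distance decay but leaves that bias intact, and scoring against the surrounding 100 kb cannot cancel something concentrated in the promoter bin itself.

As an illustration, if active promoter bins were recovered 1.4 times as well as their neighbours, their intersection would appear about twofold enriched without any preferential contact. That is as large as a plausible biological signal. Silent promoters would not share the bias equally, distance matching does not address it, and all three replicates would reproduce it.

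As designed, therefore, a difference could not distinguish clustering from better recovery of active promoters. The same reads can answer the question once the matrices are balanced and the expected values recalculated. Also pair promoters with random distant positions, and check whether the central spot exceeds the product of the horizontal and vertical stripe enrichments. Only an excess surviving those corrections would support preferential association.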